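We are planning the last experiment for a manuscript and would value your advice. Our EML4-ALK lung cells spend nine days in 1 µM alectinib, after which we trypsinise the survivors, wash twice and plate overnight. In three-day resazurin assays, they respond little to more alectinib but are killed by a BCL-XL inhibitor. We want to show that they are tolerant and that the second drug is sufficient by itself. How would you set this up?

Both claims depend on ALK being active in your vehicle wells, so establish that first. ALK can remain suppressed after a night without alectinib. This could flatten your rechallenge curve and make the BCL-XL treatment an unintended combination. Growth-rate correction would use the same compromised control.

1. Follow your exact washing and plating routine, then harvest on days 0, 1, 3, 7 and 15, plus the dosing and readout times. Little is known about when ALK recovers, and drug retention inside cells is only a plausible explanation for the delay.

2. Blot phosphorylated and total ALK beside untreated parental cells and survivors kept on drug. With r as phospho/total, calculate recovery as (r_washout − r_on-drug)/(r_parental − r_on-drug). Zero means continued suppression and one means parental activity. Neither phospho-ERK nor phospho-AKT will do, because EGFR/HER3 can restore both with ALK still off.

3. Pilot the assay length in parental cells. Alectinib can act slowly, and three days may show little even in sensitive cells. Extend the assay, or report IC30 if inhibition never reaches half.

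4. Compare parental cells, survivors kept on drug, freshly washed survivors and survivors at the earliest ALK recovery. Avoid extra waiting, since tolerance reverses off drug. Count cells at dosing, and show change from that count alongside vehicle-normalised viability.

5. In the recovered cells, titrate the BCL-XL inhibitor with and without alectinib. Recheck tolerance in parallel, and corroborate it with caspase activity normalised to viability.

6. Match the claim to the outcome. Killing without alectinib, with ALK verified active during the assay, supports "without concurrent ALK inhibition". If sensitivity and tolerance vanish together, the question stays open.

Your current data support "sensitive in inhibitor-free medium one day after washout", with a note that ALK may still have been suppressed.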